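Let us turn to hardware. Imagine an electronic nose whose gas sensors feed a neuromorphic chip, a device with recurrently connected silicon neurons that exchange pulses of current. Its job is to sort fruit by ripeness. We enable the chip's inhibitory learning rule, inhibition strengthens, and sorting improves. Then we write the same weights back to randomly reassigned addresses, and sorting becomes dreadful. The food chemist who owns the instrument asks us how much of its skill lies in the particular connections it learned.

You may want to answer, "All of it." But think about a silicon neuron wired to a very responsive sensor. Learning gave it strong inhibition, and we have just handed that to its neighbour. We may have measured only how badly we can upset the chip.

Instead, let's give an untrained chip the same overall balance. These synapses deliver current, so balance is the mean inhibitory charge per spike divided by the mean excitatory charge. Load random weights from the original distribution, because reusing learned values repeats our mistake. Multiply the inhibitory weights by the final balance over the original balance, disable learning, and replay the sensor recordings. Check that firing is about as fast, irregular and correlated as on the trained chip, and adjust the multiplier if necessary.

Now refit each readout and test on unseen fruit, using several random draws. Divide the trained chip's lead over this control by its lead over the original chip. That is the share balance leaves unexplained, and it can be tiny. Would it stay tiny for subtler aromas? You would have to test those too.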